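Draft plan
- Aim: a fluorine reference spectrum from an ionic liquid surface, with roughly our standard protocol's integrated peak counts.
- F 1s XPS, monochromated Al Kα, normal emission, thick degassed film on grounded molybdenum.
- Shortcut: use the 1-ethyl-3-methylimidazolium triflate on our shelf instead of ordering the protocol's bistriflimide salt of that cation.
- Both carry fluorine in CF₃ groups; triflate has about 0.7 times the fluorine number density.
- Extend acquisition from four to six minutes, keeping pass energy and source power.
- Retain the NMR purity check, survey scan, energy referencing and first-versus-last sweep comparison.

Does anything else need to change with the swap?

For a film much thicker than the photoelectron escape depth, integrated F 1s counts scale approximately with fluorine number density and acquisition time. Source power, pass energy and geometry are unchanged, and the cross-section is the same. Because both anions carry fluorine in CF₃ groups, the peaks fall at nearly the same kinetic energy, giving essentially equal analyser transmission and similar attenuation lengths. The expected count ratio is therefore 0.7 multiplied by six over four, or 1.05.

Surface ordering could move that figure, since CF₃ groups tend to point towards the vacuum and the two anions need not arrange identically. At normal emission, however, electrons of about 800 eV sample several nanometres, spanning multiple ion layers. The short ethyl chain also cannot form a substantial hydrocarbon overlayer. Any orientation effect should be modest against a target of roughly matching counts. The longer acquisition collects more background, so signal-to-noise may be slightly different, but the stated requirement concerns peak area.

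The substitute must also behave as a suitable sample. This triflate is liquid at room temperature and has negligible vapour pressure, so it can be spread and measured in the same way. Its ionic conductivity is comparable to that of the bistriflimide, giving no reason to expect new charging trouble on grounded molybdenum. It takes up water more readily, but the film is degassed and measured under vacuum. Degradation during shelf storage is addressed by the NMR check, and surface-active contaminants such as silicone would appear in the survey scan.

Two extra minutes raise the X-ray dose during the scan by half, which somewhat increases the risk of beam damage. The retained comparison of first and last sweeps already reveals fluorine loss, new components or drift. A small binding-energy difference between the anions would be ordinary chemistry and would not spoil a referenced CF₃ spectrum.

Nothing else needs to change. Use the shelf triflate and acquire for six minutes as drafted.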